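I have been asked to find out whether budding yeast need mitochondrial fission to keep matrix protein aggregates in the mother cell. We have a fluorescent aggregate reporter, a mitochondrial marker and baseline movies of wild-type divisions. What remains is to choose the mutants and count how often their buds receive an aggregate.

The usual choice is dnm1Δ, but its unopposed fusion makes nets that concentrate aggregates, masking or reversing the defect I am looking for. Volume normalization cannot undo that uneven distribution.

I will delete DNM1 and then FZO1, confirm that the mitochondria stay tubular, and compare clustering and inheritance with wild type. I will add dnm1Δ mgm1Δ, whose matrix is probably discontinuous, to probe residual clustering through the matrix. Plain dnm1Δ only controls for shape. Slower clustering and more inheritance in the doubles would implicate remodeling, since they lack fusion too.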